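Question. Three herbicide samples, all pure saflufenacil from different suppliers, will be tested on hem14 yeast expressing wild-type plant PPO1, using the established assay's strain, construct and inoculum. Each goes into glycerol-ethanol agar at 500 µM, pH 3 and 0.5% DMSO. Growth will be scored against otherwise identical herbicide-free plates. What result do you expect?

Model answer. Solvent toxicity is the obvious worry, but the reference plates contain the same DMSO.

Several samples are also being judged in one medium, which misleads when they have different optima. The protease caspase-8, for example, is underrated against other proteases in neutral buffer, because it cuts its target gasdermin E better in mild acid. Among herbicides, carfentrazone would be handicapped on these plates, since it works better at pH 6, and sensitive yeast might pass as resistant.

Here, however, every sample is the same molecule, so their optima cannot differ. Moreover, 500 µM at pH 3 is a working condition for saflufenacil in this system. Use the single medium as planned, and expect all three samples to nearly abolish growth while the controls grow.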